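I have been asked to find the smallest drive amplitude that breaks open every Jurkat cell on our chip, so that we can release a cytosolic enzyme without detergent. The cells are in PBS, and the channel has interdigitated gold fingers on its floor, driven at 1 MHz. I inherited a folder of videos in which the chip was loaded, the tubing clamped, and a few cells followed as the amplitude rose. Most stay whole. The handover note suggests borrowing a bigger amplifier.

Before borrowing anything, I should think about where those cells were sitting. In PBS at this frequency, negative dielectrophoresis pushes them off the finger edges and onto the centres, where the field is weak. Clamping the tubing lets them stay there. Pumping would drag them over edge after edge, so our present amplifier may be enough.

I'll set 1–2 mm/s, calculated as flow rate over channel cross-section, and verify that whole cells leave the unpowered chip. Then I'll apply full amplitude with the pump running, wait several transit times, and compare both ends. Success means cells keep entering, none leave, and none pile up inside. They should return when I switch off. Cooling between runs, I'll descend about 1 V at a time until survivors appear, then repeat at other speeds, since faster flow needs more voltage.

I'll keep runs brief and discard any with an outlet nearing 50 °C, though my enzyme may need a stricter limit. Red cell settings may not transfer to Jurkat cells, so I'll confirm mine by counting the effluent.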